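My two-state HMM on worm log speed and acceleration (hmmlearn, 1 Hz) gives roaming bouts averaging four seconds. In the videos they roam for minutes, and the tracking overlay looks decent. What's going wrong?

Most likely it's the Gaussian emissions. Brief pauses, reversals and tracking jitter produce outliers even after taking logs, and a Gaussian treats one extreme frame as overwhelming evidence for switching state. Student's t emissions limit that evidence.

The quickest diagnostic is to print the current model's means and covariances, then plot decoded states over a few minutes of speed from an obviously roaming worm. Flips at isolated spikes or dips point to outliers. Similar mean speeds with different acceleration variances mean it has learned quiet versus noisy. One state at almost zero speed means it has learned paused versus moving.

To refit:

1. Replace logs with asinh(value/noise), measuring noise on an immobilised worm, so near-zero values don't claim their own state. Standardise across all worms together.
2. Keep acceleration, since its correlation with speed helps identify dwelling. Flag reversals where successive velocities have a negative dot product, and use |v2+v1|/dt for acceleration there. The flag is more reliable than turning angle, which is noisy at low speed.
3. Subclass GaussianHMM and override _compute_log_likelihood with scipy's multivariate_t.logpdf, using df=5 and shape equal to 0.6 times the covariance. Use covariance_type="tied" to limit each frame's influence.
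4. Fix the switching probability at dt/tau, starting with tau at 86,400 s. This is an evidence threshold and still allows minute-long bouts. Remove "t" from both params and init_params, or hmmlearn will overwrite your matrix.
5. Keep the best of 10 to 20 fits, then run one unconstrained iteration for separate covariances and transition rates.

Vary tau and report it, because bout lengths depend on it. Switching should largely vanish if you shuffle the frames and refit.

If the plotted states look right but the average is still four seconds, check the bout calculation. Fragmented tracks and missing frames chop bouts up, and many tiny false bouts can swamp a few long ones. Bridge gaps of a few seconds, and pass lengths to both fit and predict so that worms aren't joined together.

Should it still flicker, average into non-overlapping 10 second bins, classify them with a line on the speed versus turning plot and smooth those labels with a categorical HMM, converting bins back to seconds. Check either version against a few hand-scored videos before comparing strains, since a minimum bout length alone would only hide the problem.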